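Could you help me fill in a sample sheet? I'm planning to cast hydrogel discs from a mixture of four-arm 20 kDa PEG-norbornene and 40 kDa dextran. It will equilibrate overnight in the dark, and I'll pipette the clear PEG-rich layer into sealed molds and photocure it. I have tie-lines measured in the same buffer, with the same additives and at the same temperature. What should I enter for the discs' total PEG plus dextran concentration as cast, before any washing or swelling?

Read the PEG-rich endpoint of the tie-line through your mixture, and add its PEG and dextran percentages. Overall PEG becomes the guide when a vortexed mixture is cured immediately and the quantity wanted is the polymer content of the swollen, packed microgels. You are curing an isolated, equilibrated layer, whose composition is exactly what the endpoint describes. Curing it in a sealed mold leaves that total unchanged. Enter the sum of the two endpoint concentrations as the as-cast value in wt%.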